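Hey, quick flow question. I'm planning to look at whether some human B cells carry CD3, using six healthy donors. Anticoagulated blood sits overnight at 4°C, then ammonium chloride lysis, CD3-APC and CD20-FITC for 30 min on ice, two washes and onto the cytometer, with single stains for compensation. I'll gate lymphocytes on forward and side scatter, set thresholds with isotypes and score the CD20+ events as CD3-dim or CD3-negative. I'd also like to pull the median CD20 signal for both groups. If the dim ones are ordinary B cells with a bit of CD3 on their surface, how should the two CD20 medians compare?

The CD20 signal depends on how much CD20 a cell displays, and a little CD3 on an ordinary B cell shouldn't change that. The antibodies bind separate targets, and FITC and APC are excited by different lasers with very little spillover, so the CD3 stain shouldn't shift the FITC reading either.

With only a scatter gate, I did wonder about a T cell stuck to a B cell being recorded as one double-positive event. But that pair would carry a whole T cell's worth of CD3, so it would sit up with the CD3-bright cells, above your dim population. Many pairs would also fall outside a tight lymphocyte gate. Even if a few slipped in, each contains just one B cell and so contributes about one B cell's worth of CD20. To move the median, they would have to be both a sizeable share of the dim group and different in CD20, and neither is likely. Doublets therefore don't change this comparison.

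When you draw the dim gate, use the isotype for its lower edge and put its upper edge below the main T-cell CD3 peak in the same tube. Then take the CD20-FITC median for the dim and negative groups and calculate their ratio within each donor. Both groups will have shared the same storage, lysis and staining, and pairing them removes differences in overall brightness among your six donors.

If the dim cells are ordinary B cells with a bit of surface CD3, their CD20 histogram should largely overlie that of the CD3-negative B cells. The two medians should be about the same, with a ratio close to 1 in each donor.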